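A microbiologist would naturally assume that unchanged total stain means an unchanged biofilm. But a well holds both a ring at the air surface and a film on the bottom. When the ring is heavy, the bottom can respond strongly to oxygen-free respiration while the sum hardly shifts.

Cell biologists can be misled in the same way by kidney cells without Rac1. The contraction regulator RhoA is overactive shortly before division, yet extracts of mixed-stage cultures look ordinary. In either assay, whatever stays constant reduces the apparent size of whatever moves.

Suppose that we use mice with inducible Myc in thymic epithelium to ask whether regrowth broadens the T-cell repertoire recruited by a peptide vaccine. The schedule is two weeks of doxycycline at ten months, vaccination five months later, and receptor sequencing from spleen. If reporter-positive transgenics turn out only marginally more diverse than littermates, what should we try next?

"Reporter-positive" is itself a mixture. Only about a third of induced mice regrow the thymus, and the others, for no known reason, express the reporter equally well without regrowing. They weigh on the average as the ring and the other cell stages do, so a real broadening would appear at about a third of its size. Mice can't be synchronized, so repeat the experiment with them sorted.

1. Induce at least three times the number of responders needed, allowing extra for deaths.
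2. Calibrate ultrasound volume against thymic cell counts in unvaccinated mice. Try a cutoff equivalent to 1.5 times mean aged-control cellularity, and check it in additional animals.
3. Scan and classify every mouse shortly before vaccination.
4. Analyse enlarged transgenics, unenlarged transgenics, treated littermates and young controls separately, reporting the pooled comparison too.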